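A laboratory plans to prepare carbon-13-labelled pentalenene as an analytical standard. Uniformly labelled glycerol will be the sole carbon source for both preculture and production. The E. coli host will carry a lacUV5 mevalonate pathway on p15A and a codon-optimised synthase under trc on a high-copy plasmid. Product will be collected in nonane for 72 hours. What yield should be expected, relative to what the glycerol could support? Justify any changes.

Model answer: Dilution of the label is the obvious concern, but the medium offers no unlabelled carbon source. The significant feature is that an imported route delivers an intermediate to one finishing enzyme, whose abundance is taken on trust. A route can deliver product no faster than it finishes it. When the waiting intermediate also inhibits an earlier enzyme, less material enters the route and more is available for other uses.

Here the synthase finishes the route, and unused FPP inhibits mevalonate kinase. Even an optimised gene on a high-copy plasmid can give too little synthase under trc. The product should be well labelled but will probably be scarcer than necessary, with costly glycerol spent on biomass and carbon dioxide. The shortfall could easily be blamed on minimal medium.

The laboratory should start with the synthase alone under T7 on a ColE1-type plasmid. This requires a DE3 host, which supplies T7 RNA polymerase. The upstream genes should remain moderately expressed on p15A. This arrangement can give about three times as much pentalenene, probably by relieving feedback as well as accelerating the last reaction.

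That gain is not assured in the labelling medium. The two promoters should therefore be compared first on ordinary glycerol, with identical host and upstream plasmid, at several IPTG levels. The labelled glycerol should go to whichever gives more product at 72 hours.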